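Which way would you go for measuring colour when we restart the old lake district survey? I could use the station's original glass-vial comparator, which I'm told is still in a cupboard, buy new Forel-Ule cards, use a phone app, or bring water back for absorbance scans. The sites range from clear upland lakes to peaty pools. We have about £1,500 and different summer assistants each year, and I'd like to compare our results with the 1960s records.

I'd make new Forel-Ule scales your routine method and cross-check them against the original comparator. That keeps you close to the 1960s measurement, with kit that's cheap to replace and easy to teach. Choose transparent filter versions if available, and first confirm that the old comparator really is Forel-Ule, since many lake surveys used Hazen units. Check that it has all 21 classes, too. If the 1960s readings stop at 11 even in peaty pools, the crews probably used only the blue-to-green Forel set. That would mimic browning, so compare Secchi depths for those years instead, if recorded.

Follow the old protocol, usually viewing in shade over a white disc at half Secchi depth. In the first summer, take about 30 paired readings from clear to peaty water. Each year, give assistants a half day's training and have two people score independently.

- The original comparator is the closest historical link, but its liquids may have faded. If it disagrees with the new scales, check against freshly made standards before applying a correction.
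- Absorbance is the best addition if you can borrow a spectrophotometer, and it separates peaty pools that bunch at the top of the scale. Keep samples cold and dark, filter at 0.45 µm, and read at 440 nm within two days, using 5 cm cells for clear lakes and 1 cm for peaty ones.
- An app makes a useful photographic backup, but varies with phone and lighting.

Allow roughly £300 for scales and discs, leaving the rest for filters, cells and later seasons. Keep one scale unused in the dark to check for fading.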